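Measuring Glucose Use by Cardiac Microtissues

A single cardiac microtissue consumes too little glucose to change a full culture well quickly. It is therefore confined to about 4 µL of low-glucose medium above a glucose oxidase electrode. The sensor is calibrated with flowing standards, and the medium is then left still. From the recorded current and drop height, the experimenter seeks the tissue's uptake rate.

The current arises when enzyme-generated hydrogen peroxide is oxidized at the electrode. Still liquid can retain peroxide, making flow calibration overstate glucose. Because instruments differ, always run tissue-free drops and an enzyme-free electrode first.

Where retained peroxide is appreciable, model both species. Record for hours, subtract background, and correct for evaporation using y = I·V/V0, where V/V0 is relative volume. Fit y = a·exp(−kP·t) + c·exp(−kt), taking kP from a peroxide-only decay. The glucose amount falls as exp(−kt), and k minus the enzyme's contribution is the tissue's rate constant. Supporting evidence is limited, so confirm by chemical assay.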